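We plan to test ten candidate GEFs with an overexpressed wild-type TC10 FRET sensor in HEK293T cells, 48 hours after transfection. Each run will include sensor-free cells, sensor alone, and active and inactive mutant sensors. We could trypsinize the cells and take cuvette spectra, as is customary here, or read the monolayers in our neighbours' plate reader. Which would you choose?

Cellular autofluorescence is the common worry, but your sensor-free cells let you subtract it. The larger difference is that one option dislodges live cells just before the assay, and their reaction can spoil the behaviour under study. Muscle precursors transfected in suspension form few fibres, possibly because detachment and the delivery polymer stress them.

Your cells will react too, since trypsinization shifts this sensor from almost completely active to baseline. That does harm when the effect sought is a further fall, so GAP measurements need attached cells. Your candidates are GEFs, however, and you are looking for a rise, for which monolayers may leave hardly any room.

Use your customary cuvette method. Trypsinize, excite near 433 nm, subtract the blank, and divide emission at 527 nm by emission at 475 nm. Look for candidates that lift the ratio above sensor alone, towards the active mutant, across at least three independent transfections.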